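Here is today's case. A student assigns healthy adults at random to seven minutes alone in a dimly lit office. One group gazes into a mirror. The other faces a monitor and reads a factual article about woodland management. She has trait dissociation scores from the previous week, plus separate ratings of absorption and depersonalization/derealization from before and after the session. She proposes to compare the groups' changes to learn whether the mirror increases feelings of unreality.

Scores like these reflect whatever people did between the two questionnaires, and that holds for controls as well. When controls sit by themselves in low light and passively watch nature footage, those with average or high trait dissociation tend to feel more detached. Subtracting their change then removes part of the very effect you came to measure.

Now look at what is on her monitor. It is an article. The subject happens to be woodland, but her participants are working through sentences and following information. Nobody is passively watching a film, and the room, light and duration already match. Her comparison is appropriate, and she should go ahead.

She fits the ratings with condition, time, trait score and their interactions, allowing for repeated measurements of each person. The condition by time term answers her question, and the three-way term tells her whether the answer depends on disposition. She reports each group's own change as usual, which is useful because evidence on reading remains limited. If absorption rises among readers, that is expected and does not spoil her comparison of unreality.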